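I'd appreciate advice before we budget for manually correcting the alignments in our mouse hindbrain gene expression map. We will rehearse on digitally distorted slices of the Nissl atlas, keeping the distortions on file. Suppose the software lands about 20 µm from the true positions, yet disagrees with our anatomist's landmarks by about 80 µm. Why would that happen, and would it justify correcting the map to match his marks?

It would mean that most of the disagreement comes from his marks. Distance to hand-placed landmarks, or target registration error (TRE), combines both parties' errors. On accurately registered, simulated hindbrain, an expert's can be about four times the algorithm's.

Why the gap gets so wide is less certain. An atlas copy may be unusually easy for software, and resliced images may be harder for people to read. His error may dominate in tissue too, but the rehearsal could exaggerate its share.

Keep him blind to the distortions while he marks 20 scattered landmarks. Measure him and the software against the saved mapping, and report both errors alongside combined TRE. Simply having him repeat the marks would miss a habitual offset.

Next, have him mark the same landmarks in your real sections. If TRE there greatly exceeds his rehearsal error, examine overlays for misregistration or unclear anatomy. If it is clearly lower, revise the simulation. If it is similar, you are probably at his limit, so try better landmarks or fiducials before paying for manual correction.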